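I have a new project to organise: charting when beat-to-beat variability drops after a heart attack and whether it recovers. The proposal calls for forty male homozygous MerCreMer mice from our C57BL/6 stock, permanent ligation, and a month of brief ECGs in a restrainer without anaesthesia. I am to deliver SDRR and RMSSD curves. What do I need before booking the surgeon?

My biggest risk is the stock itself. Under restraint, this line keeps nearly the same variability after infarction, so I could spend forty mice drawing two flat curves. Its hybrids with 129/Sv end up some 60–80% below unoperated animals, though that may just be because they get sicker.

Not every lab gets the same answer, so I need ours. I'll look for archived infarct and sham traces from this stock. Failing that, I'll book enough of each for a fair comparison, take ten-minute ECGs on day 7, and verify the infarcts.

I'm tempted just to habituate the mice to the restrainer, but that isn't an established fix and would need the same comparison.

For the eventual curves I want shams throughout, with sessions on days 3, 7, 14 and 28.

If our stock clearly drops against shams, I'll book the forty. Otherwise I'll try infarcted and sham C57BL/6 × 129 F1 mice, ligating at least twice the number I need because about half will die. I'll move the project to them if they show a clear drop with tolerable losses.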